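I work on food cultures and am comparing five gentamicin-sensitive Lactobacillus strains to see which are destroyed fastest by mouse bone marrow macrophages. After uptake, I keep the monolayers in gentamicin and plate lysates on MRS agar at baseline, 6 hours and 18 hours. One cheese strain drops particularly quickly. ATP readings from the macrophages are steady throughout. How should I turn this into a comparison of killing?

The standard calculation treats every colony lost from the lysate as a macrophage kill, but it also includes bacteria that came out alive and met gentamicin. Steady ATP cannot exclude that, since a few cells expelling bacteria barely affect the average. Evidence for such release comes from other species, so test your strains directly.

Two hours before each harvest, rinse twice, plate the last rinse to check carryover, and add drug-free medium. At harvest, plate the entire supernatant for S and that well's lysate for L. Using the baseline count L0, report retention as L/L0, release as S/(S+L), and recovery as (S+L)/L0.

Multiplication outside the cells would exaggerate S. For every strain, incubate supernatant without macrophages and plate timed samples. Turbidity can miss early divisions, and an MRS growth curve describes the wrong medium. If numbers climb within two hours, collect over a shorter interval.

Your cheese strain's decline supports rapid killing only if release stays low across several intervals. With high release, you cannot credit the whole decline to the macrophages.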